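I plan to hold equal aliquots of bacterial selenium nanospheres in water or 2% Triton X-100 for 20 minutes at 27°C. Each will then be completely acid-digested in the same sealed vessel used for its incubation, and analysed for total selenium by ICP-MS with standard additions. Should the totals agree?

Carbon from detergent can boost the selenium signal, but standard additions correct for that. The other question is whether a gentle additive leaves coated particles unchanged, since small disturbances to a coating can cause clumping.

Triton can indeed aggregate these particles more than boiling 10% SDS while removing less cap, and SDS doesn't dependably preserve size either. Experience differs among labs, so for size-dependent work you would check cap composition and aggregation separately.

Clumping could only change a total if some material were left behind in sampling or transfer. You digest everything in its original vessel, and a cluster contains the same selenium as its separate spheres. Expect agreement within analytical error, and go ahead.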